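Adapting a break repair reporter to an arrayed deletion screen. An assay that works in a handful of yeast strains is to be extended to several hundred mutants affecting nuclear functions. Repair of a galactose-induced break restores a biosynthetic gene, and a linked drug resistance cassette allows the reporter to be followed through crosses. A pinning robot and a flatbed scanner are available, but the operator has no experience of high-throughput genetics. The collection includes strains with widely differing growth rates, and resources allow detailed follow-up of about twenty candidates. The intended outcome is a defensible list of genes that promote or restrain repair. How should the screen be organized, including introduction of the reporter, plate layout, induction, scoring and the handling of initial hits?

Introduce the reporter by synthetic genetic array crossing, and score each mutant's repair relative to its own growth. Build the reporter and inducible nuclease into an SGA query strain, using markers distinct from the deletions' kanMX and ensuring that haploid selection does not use the gene restored by repair. Mate, select diploids, sporulate for five to seven days at about 22 °C, then select haploids carrying every component. Keep the nuclease repressed with glucose wherever possible. Genes closely linked to the reporter will need direct transformation.

Work at 384 density with four replicates per mutant, ideally from independent crosses and in different positions. Fill the outer two rows and columns with a neutral strain, since edge colonies grow larger. Scatter wild-type controls across every plate, along with a known repair mutant, such as rad52 for a recombination reporter. Take one plate through the whole procedure first to learn the robot and set the timing.

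Pin from raffinose onto galactose and, in parallel, glucose, then after one or two days onto both selective and nonselective glucose plates. Adjust induction and inoculum until the wild type gives an intermediate signal, because saturation hides mutants with increased repair. If events are rare, counting papillae in patches works better than measuring colony size.

Scan at several fixed times and measure colonies with gitter or SGAtools. Divide selective by nonselective growth, normalize to the plate's wild-type controls and plot the result against fitness to expose remaining growth bias. Avoid relying on the plate median, as a nuclear collection may contain many real hits. Flag strains that grow poorly on galactose or score highly without induction.

Run the screen twice, then retest the best fifty or so from both directions by quantitative plating. Choose twenty on reproducibility and effect size, favoring complexes with several hits but taking only one or two members of each. Verify and remake those deletions, complement them and measure cutting by qPCR, since poor GAL induction in chromatin and transcription mutants readily mimics defective repair.

If the reporter works by single-strand annealing, a correctly repaired colony can still fail on selection, so check low scorers in DNA, especially chromatin or resection mutants. The cause is uncertain, possibly delayed growth or marker silencing, and your reporter may be unaffected. Before concluding that annealing failed or end joining took over, sequence the junction in 10 to 20 marker-negative survivors per strain from the nonselective plate. Also follow the repair product by qPCR over time, alongside cutting, to distinguish late repair from failed repair.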